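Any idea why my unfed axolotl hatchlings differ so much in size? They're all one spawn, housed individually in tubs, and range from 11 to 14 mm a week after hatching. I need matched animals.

That spread is most likely normal. Eggs within a spawn differ in yolk supply, and larvae hatch at different stages, so a week after hatching they may not be the same developmental age. Warmer tubs can add to this, so check whether size follows shelf position.

For matching, photograph each larva from above over a millimeter grid, then choose animals at the same stage and within about 0.5 mm of each other. If that leaves too few, group them by size and randomize treatments within groups, using starting length as a covariate. Next time, start with twice the number needed and count age from laying.

Offer newly hatched brine shrimp now, since their yolk will be about gone, and do the final matching just before the experiment.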